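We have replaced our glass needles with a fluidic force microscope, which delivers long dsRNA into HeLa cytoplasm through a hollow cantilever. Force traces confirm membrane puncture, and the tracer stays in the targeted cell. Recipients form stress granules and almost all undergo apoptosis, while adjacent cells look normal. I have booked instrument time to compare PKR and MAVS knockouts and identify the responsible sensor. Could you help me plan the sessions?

Add TRIF knockout and PKR/TRIF double knockout cells to your booking, with wild-type and buffer controls. A force trace locates the tip, and healthy adjacent cells argue against leakage, but neither excludes signalling from the recipient's own endosomes.

That signalling is easily missed because cFLIP restrains caspase 8. Once PKR stops translation, short-lived cFLIP decays and the TRIF signal becomes lethal. Your present panel could therefore give PKR sole credit for a joint effect.

Track each recipient from 3 to 24 hours, since a final image can conceal delayed death. Expect partial protection without TRIF and essentially complete protection without both genes.

In the next session, block endosomal acidification for six hours before delivery, using 20 µM chloroquine and, in separate dishes, 20 mM ammonium chloride. Stain for G3BP1 and TIAR. Survival with granules intact argues that the drugs spared PKR activation.

How injected RNA would reach endosomes is unknown, and these drugs are nonspecific, so delete TLR3 before naming it as the receptor upstream of TRIF.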